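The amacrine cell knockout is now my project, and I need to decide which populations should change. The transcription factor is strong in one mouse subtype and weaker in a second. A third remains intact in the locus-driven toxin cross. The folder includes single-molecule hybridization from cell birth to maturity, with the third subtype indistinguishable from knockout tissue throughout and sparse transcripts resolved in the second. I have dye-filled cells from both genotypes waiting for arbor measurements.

The natural first move is to call the third subtype negative and expect direct effects only in the other two. I see good reason to do just that.

I would hesitate if the label rested on the toxin cross alone. A cell can make too little toxin to die and still make enough of the factor to build its arbor. In that case, even the weakest expresser might shift along with its relatives after deletion. But the hybridization series has already looked for that low expression. It resolves sparse transcripts, covers the period when arbors grow, and shows only knockout-level signal in the third subtype. I have no basis for extending the expression trend to these cells.

I will write down no direct effect as my prediction for them and keep them as the comparison population. Next I will code the files to hide genotype, confirm subtypes by stratification, and measure soma and arbor areas at matched retinal positions. The ordinary comparison with littermates will answer the question.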